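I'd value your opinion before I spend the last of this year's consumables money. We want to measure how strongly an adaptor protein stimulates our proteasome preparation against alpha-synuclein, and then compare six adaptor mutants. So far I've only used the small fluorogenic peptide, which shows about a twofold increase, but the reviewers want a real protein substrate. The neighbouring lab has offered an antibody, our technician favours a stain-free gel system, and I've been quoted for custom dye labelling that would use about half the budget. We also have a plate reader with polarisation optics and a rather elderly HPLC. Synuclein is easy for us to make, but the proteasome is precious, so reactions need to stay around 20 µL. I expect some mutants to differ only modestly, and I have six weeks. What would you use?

I would use unlabelled synuclein and measure loss of the full-length band on Coomassie gels. It is cheap, direct and should satisfy the reviewers, leaving your money for replicates. Stain-free detection depends on tryptophan, which alpha-synuclein lacks, and westerns add enough variability to hide modest differences. I would also skip the custom labelling, since a dye can change how a disordered substrate is degraded.

Start with 10 µM synuclein and 20 to 50 nM proteasome in 20 µL at 37°C, using your peptide assay buffer without any activating SDS. Withdraw 3 µL into sample buffer at 0, 15, 30, 60 and 120 minutes. That gives about 430 ng in the starting lane, comfortable for colloidal Coomassie on a 15% gel. Remove aggregates first with a 100 kDa filter, and use one synuclein batch throughout.

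Spend the first two weeks checking staining linearity, adjusting the timing and titrating wild-type adaptor. Fit rates over roughly the first half of substrate loss, normalising to a proteasome band or a loading standard in the stop buffer. Include proteasome alone, adaptor without proteasome to catch contaminating proteases, and an inhibitor control such as epoxomicin.

Then compare the mutants at an adaptor concentration giving about half-maximal stimulation, because saturation can hide binding defects. Run at least four independent experiments, each with wild type and proteasome alone, and report stimulation relative to that day's wild type with confidence intervals. Retest interesting mutants at saturation to separate weaker binding from weaker activation. Matching adaptor concentrations carefully matters as much as the readout.

Gels will struggle with differences below about 20%. If your pilot scatter is too large, try the intact synuclein peak by reverse-phase HPLC at 214 nm, provided repeat injections agree within a few percent. Polarisation becomes worthwhile if you need full titrations of every mutant. For that, label a single-cysteine variant yourself with a maleimide dye and check on a gel that it degrades like the unlabelled protein.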